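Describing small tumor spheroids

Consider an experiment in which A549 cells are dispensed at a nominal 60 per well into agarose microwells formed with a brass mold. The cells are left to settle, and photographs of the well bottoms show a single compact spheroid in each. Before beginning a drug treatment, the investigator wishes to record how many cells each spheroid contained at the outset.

Until the walls have been inspected, the number delivered is a ceiling on the starting count. Demolding can leave rough surfaces on which cells lodge, despite the non-adhesive nature of agarose. Polishing or coating the mold may help little, and waiting is unreliable because most lodged cells can remain for days. Between a tenth and a half may be stranded above a normal-looking spheroid, although this range is too weakly supported to serve as a correction factor.

First establish the delivered count, D, from about ten test dispenses of stirred suspension. Then, at a defined starting time, image several wells per casting batch **all the way from rim to bottom** and count the cells outside the aggregate, S. The starting number is D − S, and the collected fraction is (D − S)/D. Nuclear counts in a few young aggregates provide an independent check.

List the seeded and starting numbers separately, with standard deviation, well count and time. Where losses are large or erratic, consider shaping the setting agarose with a jet of filtered air, which leaves no mold to remove.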